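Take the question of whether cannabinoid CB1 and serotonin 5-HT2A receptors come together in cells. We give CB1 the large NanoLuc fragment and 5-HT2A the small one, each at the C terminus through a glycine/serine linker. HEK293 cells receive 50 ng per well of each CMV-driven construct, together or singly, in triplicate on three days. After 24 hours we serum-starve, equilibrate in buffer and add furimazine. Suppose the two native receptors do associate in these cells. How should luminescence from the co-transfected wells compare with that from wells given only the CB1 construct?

Let's start with what split NanoLuc needs. It was developed with soluble intracellular partners, and it relies on both fragments sharing a compartment, reaching each other and meeting substrate. Our partners are membrane proteins, but both C termini face the cytosol, the tails and linkers provide several nanometres of flexible reach, and furimazine enters living cells. Even CB1 in endosomes keeps its tail in the cytosol, so those requirements are met.

Could the tags spoil folding or G-protein coupling? We are adding about 18 kDa to CB1 and a short peptide to 5-HT2A, where it may mask the terminal PDZ-binding motif. To erase the signal, though, the tags would have to prevent most of the receptor from being expressed or associating. GPCRs commonly tolerate C-terminal fusions as large as GFP, and our light comes from fragment complementation, which needs no G-protein signalling. A modest loss of coupling would leave this comparison intact.

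The method also assumes that the fragments rarely meet by themselves. Their affinity is very weak, roughly 200 micromolar, but CMV-driven receptors crowded into a membrane can collide often enough to produce some light. That adds to the co-transfected signal, so it cannot reverse our prediction, although it limits what we could infer from bright wells alone.

We should therefore see much more luminescence in the co-transfected wells than in the CB1-only wells, plausibly tenfold or more as a rough estimate. The large fragment alone has very little activity, so CB1-only wells should sit at or somewhat above background, while association brings in the small fragment and completes the enzyme. To argue in the other direction, from light to specific association, we would also compare against an unrelated membrane protein carrying the small fragment at similar expression.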